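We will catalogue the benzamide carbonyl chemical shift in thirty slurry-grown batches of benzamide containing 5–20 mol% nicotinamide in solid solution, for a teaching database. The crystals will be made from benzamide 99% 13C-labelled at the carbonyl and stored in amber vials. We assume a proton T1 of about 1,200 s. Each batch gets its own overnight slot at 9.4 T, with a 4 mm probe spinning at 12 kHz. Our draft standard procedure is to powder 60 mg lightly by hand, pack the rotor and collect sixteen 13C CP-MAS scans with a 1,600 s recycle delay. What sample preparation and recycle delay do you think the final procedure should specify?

In cross-polarization, the carbon signal is borrowed from protons, so the proton T1 sets the waiting time. The best sensitivity in a fixed period comes at about 1.26 times T1, or roughly 1,500 s here. Your 1,600 s delay restores about 74% of the magnetization, and sixteen scans take just over seven hours. Full recovery matters when comparing intensities, but you are recording a position, which partial recovery does not move.

Sixteen scans may sound too few, so consider the amount of label. Sixty milligrams contains about 0.4 mmol or more of benzamide, with its carbonyl enriched ninetyfold over natural abundance. That should give a strong peak even if T1 is twice your estimate. The unlabelled nicotinamide contributes negligibly. Adding a relaxation agent or milling hard to shorten T1 could alter the crystals, and would save time you have already been allocated.

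Enrichment does place carbon-13 nuclei near one another, but they are in separate molecules, and spinning at 12 kHz readily averages their weak couplings. At this field, the spinning sidebands fall about 120 ppm from the main line, well out of its way. The attached nitrogen-14 may broaden the carbonyl somewhat, but will do so consistently across batches measured on the same magnet.

Finally, benzamide has several crystal forms, so it is reasonable to ask whether powdering could change the one you grew. Slurrying tends to deliver the stable form for that composition, however, and light hand powdering gives it little reason to convert. It also helps the rotor pack evenly and spin steadily.

Keep the procedure as drafted: lightly powder 60 mg by hand, pack the rotor and collect sixteen scans with a 1,600 s recycle delay. I have little doubt that this will give a clear carbonyl shift within each overnight slot.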